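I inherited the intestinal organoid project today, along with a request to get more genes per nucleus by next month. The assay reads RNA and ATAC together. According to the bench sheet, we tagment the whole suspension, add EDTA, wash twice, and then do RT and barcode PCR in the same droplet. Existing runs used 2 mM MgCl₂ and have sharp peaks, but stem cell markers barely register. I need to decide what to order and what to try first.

My first instinct is 4 mM magnesium and a longer RT. Both should help RNA, but both can pull down the ATAC fraction of reads in peaks. EDTA only withholds magnesium from Tn5, and I am about to give it back. Any enzyme that survives washing could cut the DNA my detergent releases. Stray adapters could prime junk as well.

So I will order two things. One is a decoy duplex that our primers cannot amplify, to mop up Tn5 at 1 µM. The other is an oligo complementary to the adapter, for use at 0.5 µM, blocked at the 3′ end so that it cannot become another primer. Those are droplet concentrations, and both go into the 4 mM mix before loading. I will hold RT at 42°C for 90 minutes.

I can't assume this transfers to organoids, so one prep gets five arms: 2 mM, then 4 mM bare, with decoy, with blocker and with both. At equal depth, I want our old peak fraction with the higher UMI count. I must also check that the blocker spares barcoding.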